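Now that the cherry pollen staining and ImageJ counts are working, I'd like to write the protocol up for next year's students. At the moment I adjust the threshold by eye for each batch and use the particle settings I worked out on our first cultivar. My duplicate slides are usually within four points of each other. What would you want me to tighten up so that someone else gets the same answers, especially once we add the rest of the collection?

The two things to tighten are the threshold by eye, which will differ between people, and the particle settings, which may not suit other cultivars. Your duplicates are good, about what sampling alone gives with a few hundred grains, but both slides would share any bias from those settings.

1. Fix the imaging first. Specify the objective, lamp setting, exposure and white balance, turn off automatic adjustments, and save TIFFs with a blank field each session.

2. Replace your eye with a rule. Correct the background, then test a fixed threshold against hand counts from several old batches. If staining varies too much, use a named automatic method, checking it on nearly sterile samples too. Save everything in one macro and record the ImageJ version.

3. Recheck the particle limits. Measure full and aborted grains in square micrometers across the collection, especially if it includes tetraploid sour cherries as well as diploid sweet ones. For the total count, start at half the area of the smallest aborted grains, with circularity above about 0.4. Give the viable count its own minimum, just below the full grains of your smallest-grained cultivar. Otherwise small stained blobs beside full grains, probably expelled cytoplasm, can count as extra viable grains and inflate some cultivars more than others. They occur in certain grapevines and may not in cherry, so look for them in each cultivar's raw images.

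4. Standardize the sample. State the flower stage (balloon stage is convenient), drying and storage conditions, stain recipe and staining time. Pool anthers from about ten flowers per tree and mix just before pipetting.

5. Define the counting. Score at least 300 grains on each of two slides, along a set path across the coverslip, because empty grains can drift to the edges. Include photographs of borderline grains, and make a third slide if duplicates differ by more than about seven points.

6. Keep a reference set of about 20 hand-scored images spanning good and poor pollen. Students should match it within five points, and hand check a few fields from each new cultivar, confirming that every object scored viable is a whole grain also counted in the total.

Before you finish, have someone run a sample from the written protocol alone while you score the same pollen. Wherever they need to ask a question, add a sentence.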